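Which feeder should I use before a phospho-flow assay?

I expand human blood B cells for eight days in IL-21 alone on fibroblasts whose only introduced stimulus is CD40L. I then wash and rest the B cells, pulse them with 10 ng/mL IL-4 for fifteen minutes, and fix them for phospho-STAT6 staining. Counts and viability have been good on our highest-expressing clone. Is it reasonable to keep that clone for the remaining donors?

Yes, keep it. The time to reconsider a high-CD40L clone is when B cells grow on it for days with both IL-4 and IL-21. Under those conditions, even a little IL-4 can cut survival and expansion, and weaker feeders tend to do better in the first week.

Your cells first meet IL-4 after harvest and are fixed a quarter of an hour later. It cannot affect an expansion that has already finished, so your healthy counts mean just what they appear to mean.

Carry on with the same feeder density and IL-21 dose for every donor. At harvest, record live B-cell numbers, wash, and rest the cells for a consistent period. Divide each sample into pulsed and unpulsed tubes, fix both at fifteen minutes, and compare phospho-STAT6 in single B cells that excluded a fixable viability dye. The unpulsed tube gives you each donor's background.

Changing clones now would introduce a batch difference between your early and late donors, with no expected gain in viability.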